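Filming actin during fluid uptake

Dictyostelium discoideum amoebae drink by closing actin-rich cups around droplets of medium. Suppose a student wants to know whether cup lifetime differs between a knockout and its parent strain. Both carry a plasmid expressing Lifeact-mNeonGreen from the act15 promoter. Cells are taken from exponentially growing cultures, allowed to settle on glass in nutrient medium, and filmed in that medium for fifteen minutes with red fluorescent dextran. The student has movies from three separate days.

The natural first move is to keep the existing reporter and time the cups directly, and here that is correct. Fusions ending in mNeonGreen become a concern when Dictyostelium develops, because the fluorophore can lose most of its signal by the slug stage if its C-terminus is free. That loss varies among laboratories, so anyone moving on to slugs should check for it against an Achilles fusion. These cells, however, are fed throughout and never enter development. Lifeact works in either orientation during growth, and nothing needs recloning.

Proceed with the ordinary analysis. Subtract background and select cells with moderate, comparable expression in both strains. For each cup, record the first frame with a distinct actin rim and the frame in which it seals around dextran. Lifetime is the difference in frame numbers multiplied by the frame interval. Count cups that collapse without sealing separately, and flag those cut off by either end of the movie.

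Finally, summarize lifetimes by cell and then by day, and compare the strains using days as the independent replicates.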